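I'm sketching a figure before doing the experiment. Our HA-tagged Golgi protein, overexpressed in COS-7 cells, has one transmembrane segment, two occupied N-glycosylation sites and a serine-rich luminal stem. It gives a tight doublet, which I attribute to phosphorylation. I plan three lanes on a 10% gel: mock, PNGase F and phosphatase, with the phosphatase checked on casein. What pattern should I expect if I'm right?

Your layout takes away two things, but only ever one at a time. Such a design can miss a difference that shows only when both are gone. One decoration on a protein may hide another's effect on the gel, or perhaps shelter it from digestion.

If you're right, the PNGase F lane should show both bands lower and still apart. The phosphatase lane is less predictable, because the sugars remain. It could show one band, or an unchanged doublet that would seem to refute you. A casein shift wouldn't help, as it only proves that the enzyme works on casein.

Draw a fourth lane with both enzymes. A pair left intact by each single digest can collapse in the double one, although nobody can yet say how commonly or exactly why. Denature all four aliquots alike, with protease inhibitors and no phosphatase inhibitors, and quench the SDS with nonionic detergent. Use PNGase F first, then phosphatase with its cofactors. Load the double digest next to PNGase F alone, and judge your hypothesis by whether the gap closes between those two lanes without loss of signal.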